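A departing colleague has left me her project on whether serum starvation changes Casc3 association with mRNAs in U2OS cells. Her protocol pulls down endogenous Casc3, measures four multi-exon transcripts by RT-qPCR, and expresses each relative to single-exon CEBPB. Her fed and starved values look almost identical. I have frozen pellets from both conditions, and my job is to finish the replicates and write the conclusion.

What if CEBPB binding changed too? Casc3, like eIF4A3, can bind single-exon RNAs weakly, so this denominator could shrink enrichment and cancel a shared decline. I need an input and an equal-antibody IgG pulldown alongside Casc3 for every lysate. Each amplicon's enrichment will be its Casc3 percent input over its own IgG percent input, and I will show both recoveries, including those for CEBPB. Labs disagree about individual intronless transcripts, so hers may prove harmless. Before trusting it, I want to see IgG-like recovery that does not drop after a verified Casc3 knockdown.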